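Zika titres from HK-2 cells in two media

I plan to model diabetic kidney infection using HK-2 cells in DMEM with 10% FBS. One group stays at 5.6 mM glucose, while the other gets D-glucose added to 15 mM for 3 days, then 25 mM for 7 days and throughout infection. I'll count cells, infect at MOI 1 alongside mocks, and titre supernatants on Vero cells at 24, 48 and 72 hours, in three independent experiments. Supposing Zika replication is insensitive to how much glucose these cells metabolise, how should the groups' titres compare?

Besides feeding the cells, the extra glucose adds about 19 mOsm/L, so it could affect virus yield osmotically even if its metabolism is irrelevant. That is only about a 6% rise, though, introduced in steps over ten days. Tubular cells adjust their volume and osmolytes readily, and yield would need to shift roughly twofold to stand out in your titrations. That is unlikely from so mild a change.

Glucose also travels with the supernatant onto the Vero cells, but even a hundredfold dilution reduces the difference to about 0.2 mM, too little to matter. Conditioning could change HK-2 growth as well, but counting each group at infection keeps the MOI matched. With similar starting densities and medium volumes, cell numbers are unlikely to diverge twofold over the next three days.

On your supposition, I would expect similar titres in the two groups at 24, 48 and 72 hours, rising together and perhaps levelling off late, with no consistent advantage for either medium. If a reproducible gap did appear, 5.6 mM glucose plus 19.4 mM mannitol, introduced on the same schedule, would test whether osmolarity explained it.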